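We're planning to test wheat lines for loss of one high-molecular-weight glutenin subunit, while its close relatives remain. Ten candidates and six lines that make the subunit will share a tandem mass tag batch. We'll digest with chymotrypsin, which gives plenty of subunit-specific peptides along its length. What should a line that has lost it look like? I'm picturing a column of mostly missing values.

With gluten proteins people usually worry about getting too few distinguishing peptides, but your digest takes care of that. I'd focus on your expecting blanks from samples that are measured in the same mixture as positives. When several sources share one reading and are separated only by their labels, imperfect separation can give each a little signal for things it never contained.

Your six positive lines will ensure that the subunit's peptides are identified. The negative channels may then pick up values for most of them, probably through co-isolation and reporter ion interference. In other material, an absent protein can show around 90% of its detected peptides this way. I can't promise that figure for wheat, but I would expect a mostly filled column of lower numbers, and you could wrongly decide that no candidate has lost the subunit.

In this design, nearly complete coverage is no evidence of presence. Replace a couple of your positives with lines known to lack the subunit, and include them in any later batch too. Their channels will reveal how much background you have. Compare each candidate's exclusive-peptide intensities with theirs: a true loss should sit close to them across the protein. Don't demand a huge difference from positives, since weak peptides may differ only twofold.

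You could rerun doubtful lines separately beside both kinds of control, where patchy coverage with trace signal would suggest absence even if several unique peptides appeared. Confirm the losses you intend to report by sequencing or with a subunit-specific antibody.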